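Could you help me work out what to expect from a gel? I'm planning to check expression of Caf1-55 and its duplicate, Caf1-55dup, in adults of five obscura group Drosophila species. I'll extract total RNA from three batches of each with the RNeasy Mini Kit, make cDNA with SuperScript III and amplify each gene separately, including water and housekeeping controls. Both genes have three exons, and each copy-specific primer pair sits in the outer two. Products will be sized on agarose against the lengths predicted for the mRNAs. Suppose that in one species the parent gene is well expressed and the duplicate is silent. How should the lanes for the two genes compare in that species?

You should see a strong band at the predicted mRNA size for Caf1-55 and none at the predicted size for Caf1-55dup, with the housekeeping control positive and the water blank.

Could carried-over genomic DNA or unspliced RNA make the silent copy look expressed? Either might amplify, but your primers span both introns. Even short Drosophila introns are roughly 60 bp each, so that product would be over 100 bp longer and distinguishable on a suitable agarose gel.

The expectation therefore holds across all three batches: a spliced-size band for the parent, and a duplicate lane that is empty or shows only a larger band that you would not score as mRNA.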